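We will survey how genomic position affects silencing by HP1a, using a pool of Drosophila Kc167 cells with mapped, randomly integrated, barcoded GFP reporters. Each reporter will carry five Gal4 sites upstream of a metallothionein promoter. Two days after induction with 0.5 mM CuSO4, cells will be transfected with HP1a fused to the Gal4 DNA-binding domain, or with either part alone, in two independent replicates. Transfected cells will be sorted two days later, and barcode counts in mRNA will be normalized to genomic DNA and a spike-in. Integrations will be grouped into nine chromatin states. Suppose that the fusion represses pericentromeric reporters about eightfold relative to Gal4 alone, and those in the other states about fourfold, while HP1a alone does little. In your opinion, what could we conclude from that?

The comparison with Gal4 alone accounts for each reporter's starting activity and for occupancy of its sites, while the weak effect of free HP1a argues against simple overexpression.

One alternative is that the fusion binds its sites better near centromeres. That would have to yield twice the repression, yet every reporter carries the same five sites, all share the same transfected population, and compact chromatin should, if anything, hinder Gal4 binding. Local HP1a and H3K9 methylation might stabilize the fusion once it arrives, but that would itself be a way in which the neighbourhood assists silencing. Better Gal4 binding is therefore an unlikely explanation.

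I also considered the low baseline expression of pericentromeric reporters. Background counts or discarding barcodes that fall to zero would tend to shrink their apparent repression, so neither readily explains a larger effect.

I would conclude that recruited HP1a represses this promoter across all nine chromatin states, and that pericentromeric surroundings make it about twice as effective. Cooperation with existing heterochromatin is a reasonable explanation, although these data do not identify the mechanism. The result describes repression after two days of tethering, leaving open whether silencing would persist without it.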